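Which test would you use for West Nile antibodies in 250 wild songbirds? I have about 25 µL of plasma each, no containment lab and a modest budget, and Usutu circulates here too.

I'd use a commercial blocking ELISA, then send reactors away for neutralisation against both viruses. INgezim West Nile Compac is a good fit because it works across species, needs no live virus and takes about 10 µL per well (check the current insert). ID Screen normally takes 50 µL and cross-reacts broadly with other flaviviruses.

1. Agree volumes and prices with the reference lab first. Your remaining 15 µL may cover both viruses by microneutralisation from 1:20, at the cost of missing low titres.
2. Screen in single wells with duplicate controls, which takes three plates. Spin the tubes first and freeze the remainder in small screw-cap vials.
3. Send positives, doubtfuls and about ten negatives for parallel West Nile and Usutu titration, since Usutu can react in this kit too. If money is short, send a subset spanning species, sites and signal strengths.
4. Assign a virus only when its titre is at least fourfold higher. Report similar titres as undifferentiated flavivirus and unconfirmed samples as ELISA-reactive.

If the lab needs more plasma, look for a collaborator with an NS1 protein microarray or bead assay. These use a few microlitres and separate the viruses reasonably well, so they are also preferable if Usutu prevalence matters, provided the conjugate recognises passerine antibodies.

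Prioritise juveniles for confirmation, because once maternal antibody has waned, positives indicate transmission that season.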